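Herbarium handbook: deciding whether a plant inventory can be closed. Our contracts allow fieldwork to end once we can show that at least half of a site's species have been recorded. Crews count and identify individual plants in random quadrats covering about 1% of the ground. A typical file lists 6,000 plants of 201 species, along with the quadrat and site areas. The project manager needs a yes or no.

The answer depends on the upper limit for total richness, so the width of that interval matters most.

1. Retrieve the species count s, plant count n, sampled area a and site area A. Uncertainty depends on what was actually examined.

2. Check for logseries abundances with a chi-squared test, because everything below assumes them. Singletons should outnumber doubletons about two to one.

3. Solve s = α ln(1 + n/α), set ω = aα/n, and estimate the total as S = α ln(1 + A/ω). The typical file gives α ≈ 40 and S ≈ 385.

4. Set U = S − s, x = a/(a + ω) and X = A/(A + ω). Calculate Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x), which covers both chance variation in unseen species and parameter uncertainty. Never substitute Fisher's species-count variance. It flattens at α ln 2 regardless of coverage, giving a standard error near 5 here when it should be near 20.

5. Form S ± 1.96√Var(S), and close only if s exceeds half the upper limit. Here the limits are about 346 and 424, so completeness could be 47% and work continues. Fisher's upper limit of 395 would have wrongly cleared the file.

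6. Verify the calculation by simulation. Repeatedly draw richness from Binomial(S, p), with S rounded and p = ln(1 + a/ω)/ln(1 + A/ω). Assign each species an abundance k ≥ 1 with probability proportional to xᵏ/k, and refit. About 95% of intervals should contain S. Nonparametric estimators cannot serve as a check, since they give lower bounds.

7. State that the decision is conditional on the model. Clumping is ignored, other abundance distributions can make S far too high, and field validation extends only to doubling the sampled area.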